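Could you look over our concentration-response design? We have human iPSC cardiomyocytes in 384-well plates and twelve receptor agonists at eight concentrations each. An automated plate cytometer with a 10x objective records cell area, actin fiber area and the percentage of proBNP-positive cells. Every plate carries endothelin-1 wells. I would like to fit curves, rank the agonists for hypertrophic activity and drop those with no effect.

Add matching plates for qPCR, covering all twelve agonists, before you drop any. An imaging curve can stay flat while NPPA or NPPB mRNA climbs two- to fivefold, and extra concentrations will not cure an insensitive readout. Endothelin-1 itself may give no enlargement and roughly 20% less fiber area, although staining brightens by 30–40%.

Choose wells large enough to yield adequate RNA. Expose cultures aged 30 days or more to nontoxic concentrations for 24 hours, serum-free. Alongside vehicle and endothelin-1, include 10 nM bryostatin-1 to represent a modest agonist.

For each gene, subtract the average Cq of ACTB and 18S to obtain ΔCq, then fit your curves to 2^−(ΔCq agonist − ΔCq vehicle). Aim for four or five differentiations, each counted once.

Drop an agonist only when both controls work and both genes' upper confidence limits stay under a cutoff based on vehicle scatter throughout the range. Repeat borderline cases.

The imaging weakness has not been established across lines, so test your cytometer with bryostatin-1. It can rule agonists out only if it consistently detects that control.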